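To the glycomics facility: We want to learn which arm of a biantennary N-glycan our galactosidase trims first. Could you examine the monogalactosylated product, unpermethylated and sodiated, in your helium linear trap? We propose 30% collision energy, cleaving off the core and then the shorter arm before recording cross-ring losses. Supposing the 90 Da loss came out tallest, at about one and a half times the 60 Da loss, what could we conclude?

We can run it, but reading that spectrum means matching a fragment of a fragment to a reference. Ions assigned the same structure need not break in the same proportions when they have been reached by different steps, and the difference can pass for a difference between samples.

If your enzyme trims the 3-arm, that becomes the shorter arm, and your method removes it last. This order raises the relative 90 Da loss from the surviving 1→6 linkage, though nobody knows why. Taking the tallest peak as a sign of 1→3 would reverse your enzyme's preference. Subtracting the ordinary 1→6 pattern would credit about 30% of the signal to a product that need not exist.

Your supposed result would therefore support trimming of the 3-arm, with galactose remaining on the 6-arm. By this route, a pure 1→6 linkage gives 60, 90 and 120 Da losses near 4:6:1. We would report 1→3 only if the 90 Da loss were at least fivefold above both others, although we could not exclude a minor isomer. Please send enough for a second acquisition with the core removed last, which should give about 5:3.5:1.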